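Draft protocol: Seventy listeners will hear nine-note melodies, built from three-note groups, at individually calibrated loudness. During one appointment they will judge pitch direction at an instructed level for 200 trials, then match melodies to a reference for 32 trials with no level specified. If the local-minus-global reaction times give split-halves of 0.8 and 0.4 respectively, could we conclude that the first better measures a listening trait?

Comments: Differences in audibility are the obvious concern, but individual calibration covers them.

However, both coefficients come from subdividing one run, which conceals anything that changes only between runs. Resampling the output of a randomly started brain-scan denoiser likewise misses how much a fresh start would move it. Each appointment is one such start, so 0.8 could pass off a listener's temporary state as a trait.

With visual figures, this ranking can flip: directed bias retests at 0.3–0.4, while undirected matching, even timed, tentatively approaches 0.7. For melodies, reversal is a possibility to check before concluding anything.

1. Retain matching. Corrected or not, a split-half from 32 trials sets no dependable upper limit.
2. Repeat both tasks a week later.
3. Bootstrap listeners for both kinds of correlation.
4. Choose on retest performance, adding matching trials if its retest equals or exceeds its low split-half.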